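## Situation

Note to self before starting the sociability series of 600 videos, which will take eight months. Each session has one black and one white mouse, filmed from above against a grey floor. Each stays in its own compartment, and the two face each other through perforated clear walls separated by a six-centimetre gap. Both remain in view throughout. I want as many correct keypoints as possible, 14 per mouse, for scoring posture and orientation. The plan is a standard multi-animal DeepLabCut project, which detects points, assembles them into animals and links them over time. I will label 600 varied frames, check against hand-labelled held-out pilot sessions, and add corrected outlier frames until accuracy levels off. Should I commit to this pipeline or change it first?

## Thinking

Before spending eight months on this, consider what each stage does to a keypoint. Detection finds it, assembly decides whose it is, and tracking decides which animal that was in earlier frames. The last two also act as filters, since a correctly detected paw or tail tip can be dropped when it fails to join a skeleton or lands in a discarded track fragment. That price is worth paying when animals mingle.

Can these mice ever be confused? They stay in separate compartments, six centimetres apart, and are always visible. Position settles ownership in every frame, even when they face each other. That same separation should keep those filters from removing much. A paw is most likely to be left unassigned when two overlapping skeletons could claim it, or when another mouse covers the parts that connect it. Tracks mostly fragment when animals cross or vanish. With a gap between the compartments and both mice always in view, none of those events occurs. The software has to join two well-separated groups of points and follow each around its own side of the arena.

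What errors remain? A hunched mouse may conceal its own paws, and a clear wall may throw a reflection. Those come from the footage and would follow you into any other kind of project. Your varied frames and outlier corrections are the appropriate response, and both coats should stand out against grey. You are also checking against hand-labelled sessions that the network has never seen, so the eight months will not rest on an untested model.

I would commit to the standard multi-animal pipeline. Label the 600 frames, refine until accuracy levels off, and express held-out accuracy as correct points out of all hand-labelled points, since that is the quantity you care about. I expect assembly and tracking to be reliable in this arena.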